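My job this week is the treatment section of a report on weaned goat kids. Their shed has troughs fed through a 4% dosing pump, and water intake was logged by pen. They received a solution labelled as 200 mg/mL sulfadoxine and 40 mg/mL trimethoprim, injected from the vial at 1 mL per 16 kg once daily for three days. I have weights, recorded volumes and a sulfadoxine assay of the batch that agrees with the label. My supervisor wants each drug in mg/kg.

With only the sulfonamide assayed, I should trace how the product reached the animals. The labelled ratio can fail when a combination is diluted into a strong stock and pumped to troughs. The less soluble trimethoprim can largely drop out along the way with nothing visible at first, and then only a trough assay of each drug establishes the dose.

These kids were injected from the vial. The medicine never entered the water system, so that loss had no chance to occur. I can use the label ratio in the usual way.

1. I will match each kid's weight to its recorded volume for each day, and flag any missed or incomplete injections.

2. I will take sulfadoxine as 200 mg/mL, which the batch assay supports, and trimethoprim as the labelled 40 mg/mL.

3. I will multiply the sulfadoxine concentration by the injected volume and divide by weight. For a 24 kg kid given 1.5 mL, that is 200 × 1.5 ÷ 24, or 12.5 mg/kg.

4. I will divide by five for trimethoprim, giving 2.5 mg/kg. As a check on the arithmetic, 40 × 1.5 ÷ 24 gives the same answer.

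5. I will add the three days for each animal. A complete course at that rate is 37.5 mg/kg of sulfadoxine and 7.5 mg/kg of trimethoprim.

6. I will report the mean and range of daily doses, along with the route, interval and duration, and say that the trimethoprim figures use the labelled strength.

The intake logs can go in the husbandry section, since they do not enter this calculation. There is no call for trough samples or a warning about delivery. Both figures go into the report as administered doses, which is what my supervisor asked for.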